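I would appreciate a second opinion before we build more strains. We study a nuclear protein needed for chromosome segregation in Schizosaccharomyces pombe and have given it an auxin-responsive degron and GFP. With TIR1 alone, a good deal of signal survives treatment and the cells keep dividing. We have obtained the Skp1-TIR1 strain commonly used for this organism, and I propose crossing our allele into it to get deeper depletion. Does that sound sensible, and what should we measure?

Go ahead with the cross and use the Skp1-TIR1 strain. The fusion becomes a doubtful upgrade in S. cerevisiae, where it can weaken degradation. There, plain TIR1 tends to clear nuclear reporters several times faster, at the cost of roughly a third of their baseline, while the fusion preserves the starting level. Your cells are fission yeast, where attaching Skp1 is an established way to improve depletion, so the budding yeast ranking gives you no reason to change course.

Run the ordinary checks on the progeny. Without auxin, measure background-subtracted fluorescence in the new strain and in a strain with the same tagged allele but no receptor. Calculate leak = 1 − F(receptor)/F(no receptor). Compare segregation in tagged and untagged cells as well, so that you know the tag is tolerated.

Then add auxin at the dose established for that strain and follow F(t)/F(0), treating your existing TIR1 strain and the receptor-free control alongside it. Targets differ, so choose the time for scoring segregation from the point at which your own signal reaches its floor.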